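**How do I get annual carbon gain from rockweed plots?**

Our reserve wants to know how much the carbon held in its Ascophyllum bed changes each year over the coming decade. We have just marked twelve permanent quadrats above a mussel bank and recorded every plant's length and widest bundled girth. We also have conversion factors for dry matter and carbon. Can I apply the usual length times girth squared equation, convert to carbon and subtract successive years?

**Best answer**

That calculation could report mussel settlement as carbon gain, and mussel loss as carbon loss. Mussels trapped in the canopy enlarge the bundle, and 10% extra girth becomes 21% extra mass when squared. Picking them out is no cure, because their byssus threads tie the shoots together and you would break off the tissue you are tracking.

Switch now to girth at the base, and redo your baseline:

1. Count everything on one holdfast as an individual. Measure length L from the holdfast to the longest tip.
2. For plants over 10 cm, take circumference c around all shoots, 2–3 cm above the holdfast. Keep tape height and tension constant, since errors here matter too. Leave tangles alone and note fouling.
3. For plants of 2–10 cm, record only length. Just count smaller ones.
4. Measure about 200 plants outside the quadrats identically, then harvest, clean and weigh them to get mass B.
5. Fit ln(B) = a + b ln(L × c), and compare it with L × c² and length alone. Fit the small plants separately on ln(L). Test for different slopes before pooling sites.
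6. Predict mass as exp(fitted value + s²/2), where s² is the residual variance on the log scale. Sum within each quadrat and divide by its area.
7. Apply your dry matter and carbon factors, then subtract successive years within each quadrat.

Expect roughly twice the log-scale scatter that widest girth gives, and trust quadrat totals more than small changes in single plants. That price is worth paying, because a fit to clean plants says nothing about whether you can take the measurement in a heavy mussel year.

The inflation and breakage are field observations that have not been quantified. Remeasure some plants to check your repeatability, and compare your estimates with harvested quadrats nearby.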